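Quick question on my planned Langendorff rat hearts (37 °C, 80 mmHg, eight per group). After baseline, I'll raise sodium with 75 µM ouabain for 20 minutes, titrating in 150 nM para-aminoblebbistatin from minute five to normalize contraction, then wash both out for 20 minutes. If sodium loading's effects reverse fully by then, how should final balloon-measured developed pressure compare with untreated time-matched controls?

Final pressure depends on whether anything besides sodium loading outlasts the washout. The main candidate is para-aminoblebbistatin. If it remained bound after ouabain had gone, its unopposed inhibition of myosin would resemble lasting dysfunction. The parent compound, blebbistatin, is hydrophobic and can wash out slowly after the 5 to 10 µM doses used to arrest hearts. The amino derivative is much more water-soluble, binds reversibly, and is used here well below its micromolar half-inhibitory concentration. At a rough flow of 10 to 15 mL/min, washout supplies 200 to 300 mL of fresh buffer. Binding to abundant myosin will slow clearance, but a rough time constant of several minutes would leave only a small part of an already partial effect. The derivative also largely avoids the parent's precipitation and phototoxicity.

Ouabain could bias pressure upward if it persisted, but it dissociates quickly from the dominant, low-affinity rat pump isoform. Its other important action is calcium loading, and lasting injury from that would be expected to show as arrhythmia or raised diastolic pressure. Such injury is excluded by the assumption of full reversal.

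The remaining materials should contribute little. Any DMSO vehicle should be far below a cardiodepressant level at this dilution, and tubing or the balloon is unlikely to release enough adsorbed drug to matter in single-pass perfusion. Oedema and gradual rundown in buffer affect the time-matched controls too, provided balloon volume is left unchanged.

Final developed pressure should therefore be about the same as in the time-matched controls, with both groups perhaps slightly below their own baselines. A brief dip early in washout is possible if the inotropy fades before the myosin inhibition does. If a clear deficit remained and was still shrinking at 20 minutes, a longer washout and an inhibitor-only group would distinguish residual drug from injury.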